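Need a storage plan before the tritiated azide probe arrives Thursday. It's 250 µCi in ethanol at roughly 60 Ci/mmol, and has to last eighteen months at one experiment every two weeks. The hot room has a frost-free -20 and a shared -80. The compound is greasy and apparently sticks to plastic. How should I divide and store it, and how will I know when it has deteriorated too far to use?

Use the -80, since frost-free freezers warm cyclically. Keep the probe in ethanol at no more than 1 mCi/mL, in amber glass with PTFE-lined caps. Never store it dry, which accelerates radiolysis.

You have about 6 µCi for each of 39 experiments. Under dim light, use a glass syringe to make ten 25 µCi portions, and cap under argon. Warm each before opening, and count a little at every use.

Check radio-TLC or radio-HPLC on arrival and quarterly, alongside a standard labeling with and without competitor. Freeze reference membranes now for that. Repurify or replace below about 90% purity, or if specific labeling falls by a third.

Decay costs only 8% over eighteen months, but chemical breakdown may be much faster, so budget for a second batch.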